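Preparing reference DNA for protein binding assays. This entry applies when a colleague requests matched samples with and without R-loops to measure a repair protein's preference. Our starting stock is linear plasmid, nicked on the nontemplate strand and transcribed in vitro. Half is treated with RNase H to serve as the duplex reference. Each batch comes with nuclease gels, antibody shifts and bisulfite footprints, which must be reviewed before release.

These data arise as RNA pairs with the template and displaces a strand whose end is free. That strand often folds, probably into hairpins, so RNA removal can leave a flap beside a gap. A protein binding either would distort the comparison.

1. Confirm loss of the S9.6 supershift, because this checks hybrid removal independently of DNA shape.
2. Do not certify duplex from a vanished bisulfite footprint, because folded DNA can also escape modification.
3. Digest transcribed stock with RNase H and S1 together, so that brief gaps are caught. Include single-enzyme, unnicked and untranscribed controls, using an S1 dose that barely cuts a bare nick.
4. Look for increased cleavage yielding a discrete fragment ending at the nick and a downstream smear, because this indicates uncovered template.
5. If that pattern appears, supply nicked, untranscribed DNA as the duplex reference. Gap lifetimes are unknown, so waiting cannot guarantee closure.
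6. Check each new insert, since evidence is limited to one GC-skewed region and weakly folded flaps may reanneal.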